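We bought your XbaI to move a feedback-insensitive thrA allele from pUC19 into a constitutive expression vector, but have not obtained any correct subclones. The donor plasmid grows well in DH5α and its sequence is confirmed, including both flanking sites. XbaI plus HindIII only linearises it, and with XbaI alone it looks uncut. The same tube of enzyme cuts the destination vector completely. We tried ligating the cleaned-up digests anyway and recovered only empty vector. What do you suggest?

Your donor's XbaI site is almost certainly blocked by overlapping Dam methylation from DH5α. Only HindIII cuts, so no insert is released. Check your sequence for a Dam site overlapping either end of the XbaI site.

1. Transform the donor into a dam-negative strain, such as JM110 or SCS110, and miniprep fresh colonies, since these strains accumulate mutations.
2. Digest 1 to 2 µg with both enzymes for an hour at 37 °C. XbaI alone should now linearise it.
3. Gel-purify the insert. At roughly 2.5 kb, thrA runs close to the 2.7 kb backbone, so add a backbone-only cutter (check ScaI).
4. Ligate at 3:1 into dephosphorylated, double-cut vector and transform DH5α.

Alternatively, amplify the insert and flanking sites with a proofreading polymerase, digest the unmethylated product, and sequence the resulting clones.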